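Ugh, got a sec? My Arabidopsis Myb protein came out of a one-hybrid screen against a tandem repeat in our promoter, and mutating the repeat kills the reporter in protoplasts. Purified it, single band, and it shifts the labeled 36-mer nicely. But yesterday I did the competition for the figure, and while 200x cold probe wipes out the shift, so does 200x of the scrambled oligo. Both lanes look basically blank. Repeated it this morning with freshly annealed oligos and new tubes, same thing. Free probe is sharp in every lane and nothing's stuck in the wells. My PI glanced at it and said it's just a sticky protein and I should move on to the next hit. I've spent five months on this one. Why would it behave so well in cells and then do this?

My bet is that the competition is misleading you, so I wouldn't drop this hit yet. Even specific proteins bind other DNA weakly, and at 200x, a tenfold weaker competitor can leave only about 5% of the shift. So far you've shown DNA binding, with preference undetermined. I'd consider these, in order:

1. The competitor is swamping the assay, especially if there's no carrier DNA. Find a poly(dI-dC) level that preserves the shift (try 0.05 to 1 µg per 20 µL), use 100 mM KCl and fresh DTT, and lower the protein until about a third of the probe shifts.
2. The scramble still contains a site. Myb motifs are short and degenerate, so shuffling a repeat can easily recreate one. Scan both strands in JASPAR, and switch to the mutation that killed your reporter.
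3. The protein needs a partner or modification for specificity, which cells could supply. Try adding plant nuclear extract if the first two fixes fail.

Next, run cold wild type against cold mutant at 5, 10, 25, 50 and 200x, premixed with probe before adding protein. If wild type competes at roughly tenfold lower concentration, you have specificity and your figure.

If they compete equally, measure apparent Kd directly by SPR or protein titration for the duplex, each strand alone and matched scrambles, keeping the full repeat. Mybs usually prefer duplex, but yours might favor one strand, and competition only compares what's in the tube. Similar affinities throughout would support stickiness.

Also test whether adding your Myb changes the wild-type reporter but not the mutant, then try ChIP-qPCR. The reporter mutation alone shows that the repeat matters, but not that your Myb acts there. If both fail and the affinities are similar, I'd move on.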